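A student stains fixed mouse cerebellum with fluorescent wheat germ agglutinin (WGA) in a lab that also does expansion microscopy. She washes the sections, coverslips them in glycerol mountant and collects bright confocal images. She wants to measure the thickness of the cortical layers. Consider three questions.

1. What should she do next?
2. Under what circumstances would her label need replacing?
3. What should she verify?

1. She should keep her stain and measure the layers from the calibrated images. Her sections are unexpanded, and ordinary fluorescent WGA works well there.

2. Expansion would change matters, because lysine-poor WGA anchors badly through Acryloyl-X and can wash out after digestion. She would then use biotinylated WGA, acrylamide-modified streptavidin before gelation, and biotin-coupled dye afterward. Her coverslipped tissue undergoes no gelation or digestion.

3. She should confirm clear boundaries against an unstained control. Findings on expansion losses are mixed, so she should test retention herself if she ever expands sections.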